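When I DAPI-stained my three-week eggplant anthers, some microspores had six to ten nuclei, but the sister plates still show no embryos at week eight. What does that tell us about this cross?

It tells you that the cross can be induced, and that the block probably comes afterwards. Normal eggplant pollen has only two nuclei, or three after sperm formation, so six to ten means those microspores switched to sporophytic division. It doesn't show that they can form embryos, and week eight is a little early to give up, so keep the plates until at least week twelve.

The likeliest explanation is arrest after a few divisions, which is common and strongly dependent on genotype. Numbers may also be against you, since only a small fraction of induced microspores become embryos even in good lines. The induction medium may also be a poor match, as some eggplant genotypes give only callus on 2,4-D/kinetin yet form embryos on an auxin-free medium. Less likely is a problem with the culture conditions, such as a late transfer off 2,4-D or exhausted medium, which I'd suspect if a responsive control is also failing.

The quickest check is to open a few of the sister anthers now and stain with DAPI and, separately, FDA for viability. Dead structures still at about ten nuclei mean early arrest. Larger living masses that have broken out of the exine mean slow development, so move the remaining anthers to fresh medium. Loose, disorganised clumps mean they are heading for callus. Ideally, count a few hundred microspores against a responsive line, as that separates rare induction from poor progression.

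For the next run, include that control, transfer at day 12 to medium with 0.1 mg/L kinetin and no 2,4-D, and refresh it every three to four weeks. If arrest is the problem, compare your usual 2,4-D level with a lower one, and four days at 35 °C with eight. Especially if you find callus, also try inducing on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. It may not suit your cross, so run it beside your usual medium with three replicates of 15 anthers each, scoring embryos and callus separately. If induction is simply rare, plate several hundred anthers from young, vigorous donors kept free of fruit.

Should you still get no embryos, try isolated microspore culture. In eggplant it mostly yields callus, from which you can regenerate shoots on about 2 mg/L zeatin with 0.1 mg/L IAA, so this cross could still give you doubled haploids.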